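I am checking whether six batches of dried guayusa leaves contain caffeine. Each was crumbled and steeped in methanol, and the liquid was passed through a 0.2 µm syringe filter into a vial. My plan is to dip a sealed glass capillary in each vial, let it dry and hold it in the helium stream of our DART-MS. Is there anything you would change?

DART spectra arise when heated gas desorbs and ionises compounds from a surface. If that surface is a bare dried leaf or loose powder, solids can blow into the inlet, and the sample belongs inside a folded filter-paper cone. Your samples, however, are filtered solutions. Only a thin residue reaches the gas, with no leaf tissue to scorch or shed.

Go ahead as planned. Run a methanol-dipped blank, use a fresh capillary for each vial, and look for protonated caffeine near m/z 195.088 in positive mode.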